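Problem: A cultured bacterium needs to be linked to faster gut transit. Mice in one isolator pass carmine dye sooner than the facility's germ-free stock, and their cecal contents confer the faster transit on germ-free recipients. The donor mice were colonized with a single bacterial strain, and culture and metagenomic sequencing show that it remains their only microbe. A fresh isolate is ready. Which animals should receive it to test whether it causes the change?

The standard test is to give the isolate to germ-free mice, and its weakness is that it can miss a bacterium that needs other species. When donors carry a complex community, whole contents deliver those partners, while a pure culture may find none in germ-free or other-vendor mice. In that case, you would abolish the trait in donor-colony mice with an antibiotic and add isolates back, alongside untreated and antibiotic-only controls.

These donors carry only one strain, however. The trait already occurs without any microbial partner, and the cecal transfer delivered no other organism. Germ-free mice are the right recipients, and an antibiotic step would have nothing to preserve.

Gavage germ-free mice with the washed isolate, and give age- and sex-matched controls sterile saline in separate housing. Include donor cecal contents as a positive control. Confirm colonization and purity, then measure dye transit after the same interval used for the original transfer. If transit is unchanged, check culture viability, strain identity and fecal counts first.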